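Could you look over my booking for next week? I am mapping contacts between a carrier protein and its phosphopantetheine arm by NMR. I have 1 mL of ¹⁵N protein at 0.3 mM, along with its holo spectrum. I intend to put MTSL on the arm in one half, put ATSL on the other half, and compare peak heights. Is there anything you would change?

Yes, use the MTSL sample for both measurements. Although ATSL looks similar, it can trap a flexible arm in two persistent states, doubling the contact peaks while mass spectrometry shows one product. Heights from split reference peaks make contacts look weaker.

Finish all paramagnetic experiments first. Then bring that tube to 1.5 mM ascorbic acid, a fivefold excess, and leave it for two hours at 25 °C. Check the pH and record your reference when the returning signals level off. Only one protein underlies this warning, so count your reference peaks against holo and reject any reference showing pairs.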